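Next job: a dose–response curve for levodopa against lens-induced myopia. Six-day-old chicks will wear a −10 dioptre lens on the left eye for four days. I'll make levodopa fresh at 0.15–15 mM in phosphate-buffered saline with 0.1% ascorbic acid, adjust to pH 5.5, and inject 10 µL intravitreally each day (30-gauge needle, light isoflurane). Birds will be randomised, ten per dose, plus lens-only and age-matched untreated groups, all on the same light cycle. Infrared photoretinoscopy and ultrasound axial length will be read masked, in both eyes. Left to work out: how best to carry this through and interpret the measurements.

The lens-only birds receive no needle, ascorbate or daily anaesthetic, so the first question is whether these could pass for a drug effect. Ascorbate at 0.1% is about 6 mM, falling to roughly 0.3 mM in a vitreous of around 200 µL, and the small acid load is readily buffered. Puncture can slow eye growth somewhat, but chicks given clean saline injections still develop strong lens-induced myopia, and minutes of isoflurane remove little viewing time. To explain substantial protection, these steps would have to remove several dioptres, which is unlikely. They are also identical at every dose, so they cannot by themselves produce a graded response. A vehicle-injected lens group would usefully fix the zero-dose baseline, especially if even the lowest dose appears protective.

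Delivery is the other concern. The top concentration, about 3 mg/mL, approaches levodopa's solubility, and oxidation would lower the true dose. Fresh preparation, ascorbate and pH 5.5 largely deal with this. Solutions should be kept dark and confirmed clear and colourless after pH adjustment.

The plan should therefore give an interpretable curve, most likely showing less myopia and less elongation as dose rises. Inject at the same time each day, withdraw slowly to limit reflux, replace a clean lens promptly, and exclude eyes with haemorrhage or cataract by preset rules. Measure at a fixed interval after the last injection, and calculate left-minus-right differences, checking right eyes against untreated birds for contralateral effects. Plot these against log dose, spanning 1.5–150 nmol per injection, with lens-only as zero protection (or vehicle, if added) and untreated as full protection. Quote an ED50 only if the range defines the curve. Reduced myopia accompanied by a shorter eye, particularly a shorter vitreous chamber, supports inhibition of lens-induced growth.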